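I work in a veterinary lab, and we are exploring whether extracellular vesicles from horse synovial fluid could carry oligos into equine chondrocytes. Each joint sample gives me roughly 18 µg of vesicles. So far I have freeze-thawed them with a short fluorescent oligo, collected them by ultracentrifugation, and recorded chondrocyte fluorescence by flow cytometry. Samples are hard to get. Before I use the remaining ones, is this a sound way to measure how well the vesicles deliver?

Readings like yours are produced by two things in succession: how much loaded material survives collection, and how much of that the cells take up. At your scale, the first can dominate. One ultracentrifugation may leave next to none of the vesicle-associated signal, most likely through poor pelleting or resuspension, although cargo may also escape. Low readings therefore cannot tell you that the vesicles deliver poorly.

For the remaining samples, omit that collection step and let a matched control account for unloaded oligo.

Put your 18 µg and 1 nmol of oligo into 20 µL of Opti-MEM. Take the tube through three rounds of liquid nitrogen, 10 minutes at −80 °C, thawing at 25 °C, and 10 minutes of shaking at 700 rpm. Then pipette all of it onto about 100,000 chondrocytes, making the volume 250 µL with medium containing vesicle-depleted serum.

The essential comparison well gets the same buffer and the full 1 nmol, but no vesicles. Each well is then at 4 µM. Do not scale this control down to an estimated loaded dose, because the bulk of the oligo is probably free in both. Add an untreated well and a lipofection positive control. Wash the cells after 4 hours, run them, and calculate:

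Vesicle-dependent signal = fluorescence with loaded vesicles − fluorescence with free oligo.

Give the percentage of positive cells as well, and try a range of vesicle doses if the difference is slight. Extra fluorescence does not show that oligo was inside the vesicles or reached the cytosol.

This advice has a narrow evidence base, and horse vesicles may behave differently. Bind a parallel prep to 4 µm aldehyde/sulfate latex beads, wash at low speed, and check that it lights them up while oligo alone does not. Comparing beads before and after a spin tests the cleanup, and a vesicle marker stain helps distinguish lost vesicles from lost cargo. If chondrocytes take up free oligo readily, or you must know the loaded dose, pool samples and purify with a recovery check.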